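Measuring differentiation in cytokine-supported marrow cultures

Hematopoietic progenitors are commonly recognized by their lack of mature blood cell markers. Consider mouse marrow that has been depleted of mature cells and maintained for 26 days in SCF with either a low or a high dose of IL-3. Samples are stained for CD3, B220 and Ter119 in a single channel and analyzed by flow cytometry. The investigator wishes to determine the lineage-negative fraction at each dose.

A negative control must reproduce the sample's background. The customary fluorescence-minus-one (FMO) control reproduces autofluorescence and spillover, but cannot reveal binding by antibodies it does not contain. That matters because mast cells, which often dominate such cultures by three to four weeks, retain antibodies nonspecifically. Their broad, weak signal crosses the FMO boundary and imitates lymphoid or erythroid cells. The error is approximately the mast cell fraction times the share that crosses. If a culture were 60% mast cells and half crossed, the lineage-negative estimate would be 30 percentage points too low.

The remedy is to define negativity with an isotype tube, in which the panel is intact except that each lineage antibody is replaced by a control matched in isotype, fluorochrome and concentration. The panel should include CD11b and Gr-1 for myeloid cells, and FcεRIα in a separate channel to distinguish mast cells from progenitors.

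Because Fc blocking alone may be inadequate, heparin is used to suppress the binding. First find the smallest amount that moves isotype staining close to the FMO while preserving true signals in fresh marrow. Then, for each condition and culture age, preincubate a full stain, an FMO and an isotype tube identically with heparin and Fc block. Leave heparin out of a second isotype tube.

Set the threshold above the treated isotype tube's dim population, for instance at the 99.5th percentile. Isotype gating remains appropriate when heparin is unavailable, and an FMO is adequate when the two controls agree.

Next, calculate the artifact at the FMO boundary as the percentage positive in the isotype tube minus the percentage positive in the FMO. The excess should be largely FcεRIα-positive and shrink with heparin. Otherwise, suspect dead cells, too much antibody or faulty compensation. Confirm that genuine positives in fresh marrow exceed the threshold, and examine other weak channels with their own isotypes. Finally, report FcεRIα-positive and FcεRIα-negative lineage-negative cells separately, as progenitors belong to the latter.

These checks matter because the evidence is qualitative and drawn from one culture system. Neither the titration rule nor the percentile has been validated.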